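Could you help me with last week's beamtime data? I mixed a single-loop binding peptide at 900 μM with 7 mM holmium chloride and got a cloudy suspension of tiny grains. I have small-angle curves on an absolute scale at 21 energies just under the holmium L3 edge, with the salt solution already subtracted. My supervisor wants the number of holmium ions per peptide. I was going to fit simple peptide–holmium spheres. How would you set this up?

Keep the spheres, but put three things in them: peptide·Hoₓ, peptide-free HoCl₃ and water. You added nearly eight ions per loop, and your subtraction cannot remove any surplus that gathered inside the grains. Simple spheres could make binding look ten times too high. Adding chloride merely to balance charge would still leave every holmium assigned to peptide.

First, extract the three terms of I = I_S + 2f′I_C + (f′² + f″²)I_R, checking that I_R ≥ I_C²/I_S.

Next, let the complex and salt have independent densities and volume fractions. Their number densities, n₁ and n₂, each equal φdN_A/M for formula mass M. Total holmium is h = xn₁ + n₂. With Z electrons per formula, the contrast is Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂), in e/Å³.

Then match your three curves simultaneously to Δρ²P, ΔρhP and h²P, using P = rₑ²N⟨V²F²⟩ for lognormal spheres. Give your supervisor x.

The split is not unique, so step through x, refit everything else, and show how sensible bounds change the acceptable range. Validation is still slim, so also measure a washed pellet, using ICP-OES for holmium and ultraviolet absorbance for peptide. Trust the pellet if the range is wide.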